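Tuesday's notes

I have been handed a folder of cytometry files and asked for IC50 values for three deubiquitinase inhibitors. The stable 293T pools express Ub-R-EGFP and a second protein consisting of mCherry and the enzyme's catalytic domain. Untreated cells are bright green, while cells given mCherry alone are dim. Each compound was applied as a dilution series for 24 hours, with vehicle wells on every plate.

A degradation reporter brightens with anything that protects it, so it measures inhibition only when that protection depends on catalysis. I would doubt that dependence if a high-affinity nanobody such as vhhGFP4 held the enzyme on the reporter. In that arrangement, even dead enzyme can give nearly full rescue, and good inhibitors look inactive until the tether is weakened with a mutation like R35Q.

This protein, though, is just mCherry and a catalytic domain. There is no nanobody holding it on EGFP, and it already rescues the reporter well. I have no tether to weaken and no reason to add one, so the ordinary analysis applies.

I will gate live, single, mCherry-positive cells in the same way throughout and divide each well's mean EGFP by its plate's vehicle mean. Then I will fit a four-parameter logistic curve against log concentration for each compound. As usual, I will check the highest doses for cell loss or falling mCherry. I will report cellular IC50 values with confidence intervals, giving a lower bound wherever the doses do not reach half inhibition.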